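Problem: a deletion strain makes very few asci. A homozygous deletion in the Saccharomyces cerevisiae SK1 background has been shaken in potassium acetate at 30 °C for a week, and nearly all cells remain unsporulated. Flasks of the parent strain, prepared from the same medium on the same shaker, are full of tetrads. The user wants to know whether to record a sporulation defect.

Counts like these arise when a deletion impairs meiosis or spore formation. Liquid culture can itself suppress sporulation near a strain's upper temperature limit, and acetate plates are then worth trying. However, 30 °C is routine for SK1, and the parent is sporulating well under identical conditions. Keep the flask assay. For three independent colonies of each genotype, count at least 200 cells twice and divide asci by asci plus unsporulated cells. Record the defect under these conditions, then confirm its cause by restoring the gene.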